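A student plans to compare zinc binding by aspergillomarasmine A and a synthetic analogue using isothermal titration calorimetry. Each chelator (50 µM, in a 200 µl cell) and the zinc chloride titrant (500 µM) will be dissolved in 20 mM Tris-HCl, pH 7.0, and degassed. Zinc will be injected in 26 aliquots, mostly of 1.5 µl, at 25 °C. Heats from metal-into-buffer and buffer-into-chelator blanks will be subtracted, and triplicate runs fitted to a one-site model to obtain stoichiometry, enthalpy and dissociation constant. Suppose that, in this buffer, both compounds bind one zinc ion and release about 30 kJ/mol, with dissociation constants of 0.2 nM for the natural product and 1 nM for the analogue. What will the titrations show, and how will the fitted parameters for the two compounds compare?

Let's start with the heat. We have 10 nmol of chelator in the cell, and each injection delivers 0.75 nmol of zinc. At 30 kJ/mol, that gives about 22 µJ per injection, which is easily measured, and we reach equivalence around injection 13 or 14.

Now we ask whether the curve contains the affinity. That information lies in the rounding near equivalence, governed by c, the cell concentration divided by Kd. We want c below roughly 1,000, but we have 250,000 for the natural product and 50,000 for the analogue. Their transitions span roughly 0.01 in molar ratio, while each injection advances us by 0.075. At most one point lands in the transition, and its height depends mainly on the exact concentrations.

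Could Tris rescue us by competing for zinc? It does bind zinc weakly, but our constants already apply in this buffer. Dilution won't help either, because reaching a usable c means 0.2 to 1 µM chelator, where the heats approach the noise.

So we will see two practically identical step curves, each giving a stoichiometry near 1 and an enthalpy near −30 kJ/mol. The fitted dissociation constants will be poorly constrained, probably too weak, and unable to reveal the fivefold difference reliably. We can only report that both are below roughly 50 nM. To separate them, we should use a displacement titration with a characterised weaker zinc ligand, chosen to shift the apparent constants to around 0.1 to 1 µM, and fit a competition model.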